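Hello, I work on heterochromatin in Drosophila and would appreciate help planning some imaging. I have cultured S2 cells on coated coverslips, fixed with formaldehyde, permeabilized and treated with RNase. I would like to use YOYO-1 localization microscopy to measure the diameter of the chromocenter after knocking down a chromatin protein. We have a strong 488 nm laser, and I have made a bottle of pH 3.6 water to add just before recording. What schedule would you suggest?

Leave that bottle on the shelf and allow an afternoon for the pH to fall. Fixed human nuclei placed straight into acidified water can lose about two-fifths of their volume in minutes, although osmotic intuition suggests swelling. Evidence is limited and the amount in fly cells may differ, but such contraction could confound your diameters. A gradual change preserves shape much better and yields cleaner blinking.

In the morning, stain with about 12 nM YOYO-1 for 45–60 minutes, wash, and take 3D confocal stacks of marked nuclei from both control and knockdown cultures.

Next, make up PBS with glucose oxidase at 0.5 mg/ml, catalase at 40 µg/ml and 10% glucose, and seal the cells in it immediately, before it turns acidic. Monitor a spare preparation as it approaches pH 3.7 over three to five hours.

Record at 1–2 kW/cm² when about 20% of the fluorescence remains and single flashes stand apart. Finally, restack the marked nuclei and compare volumes. Including a 12-minute EdU pulse in your next batch, detected in another color, will let you check internal spacing too.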